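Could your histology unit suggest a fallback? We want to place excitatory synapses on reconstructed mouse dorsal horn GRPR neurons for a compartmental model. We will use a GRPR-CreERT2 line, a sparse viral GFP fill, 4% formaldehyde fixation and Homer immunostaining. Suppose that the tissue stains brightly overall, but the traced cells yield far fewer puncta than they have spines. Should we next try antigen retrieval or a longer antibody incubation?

Both options treat the section as a whole, yet the shortfall you describe would be specific to one class of cell. When a stain works on structures right beside the ones it misses, general tissue processing is an unlikely explanation. The marker may simply report that class poorly, so that a property of the stain gets recorded as anatomy.

Homer behaves this way on mouse GRPR neurons. Many of their excitatory synapses give little or no signal amid well-stained neighbours, and a model built on those counts would receive too little excitation. Their Homer1 mRNA is normal and the cause is unknown, so we couldn't promise that either treatment would help.

We would spend the next animals on Cre-dependent PSD95-tagRFP. Add AAV9-hSyn-flex-PSD95-tagRFP to your fill injection, give tamoxifen four to five days after surgery, and perfuse at about day 18. Around 5 × 10⁹ genome copies per 300 nl works for population sampling, but whole-cell totals need labelling sparse enough to reconstruct. Since overexpression could change the numbers you are modelling, confirm that puncta face glutamatergic boutons and compare spine density with fill-only cells. Take your coordinates from tagRFP puncta on doubly labelled neurons, where most spines should contain one.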